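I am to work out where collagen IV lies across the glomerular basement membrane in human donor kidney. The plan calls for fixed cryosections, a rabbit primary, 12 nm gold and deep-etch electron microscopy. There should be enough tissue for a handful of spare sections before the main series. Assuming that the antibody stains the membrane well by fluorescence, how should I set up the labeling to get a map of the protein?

A gold particle appears only where the primary has bound and a conjugate has then reached and bound it. An empty stretch can therefore still contain protein. In mouse kidney cryosections, a rabbit antibody to agrin's C-terminal end plus a 12 nm gold secondary barely labels the glomerular basement membrane, although fluorescence finds agrin readily. An unconjugated bridging antibody brings out two layers there.

Whether human collagen IV behaves that way is unsettled. If it does, I could map it as missing where it is present, so I will pilot both methods.

1. I will place adjacent sections, about 200 nm thick, on coverglass for bridged labeling, unbridged labeling and a no-primary control for each. I will work at room temperature unless noted.
2. I will refix in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in phosphate-buffered saline (PBS).
3. I will block overnight at 4°C in PBS with 2% IgG-free bovine serum albumin. Goat serum would bind anti-goat gold.
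4. I will apply primary in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
5. The bridged set gets goat anti-rabbit IgG and another round of washes. I will start with two to three hours at my fluorescent secondary's concentration, then titrate.
6. I will apply 12 nm gold at 1:15 in blocking buffer for two hours, using anti-goat for bridged sections and anti-rabbit for the rest.
7. After three 10-minute washes, I will fix in 2% glutaraldehyde, prepare replicas and count particles per length of membrane.

If neither method works, I will test each conjugate on an exposed antigen with a rabbit primary, bridging as needed, and replace any that fails. If both pass, I will reconfirm my primary by fluorescence and try smaller gold.

From antibody size, a bridge adds up to roughly 10–15 nm, so I won't use it to separate positions 10–20 nm apart. If unbridged sections show a clear pattern above their control, I will leave it out. If only bridged sections do, I will bridge the main series.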